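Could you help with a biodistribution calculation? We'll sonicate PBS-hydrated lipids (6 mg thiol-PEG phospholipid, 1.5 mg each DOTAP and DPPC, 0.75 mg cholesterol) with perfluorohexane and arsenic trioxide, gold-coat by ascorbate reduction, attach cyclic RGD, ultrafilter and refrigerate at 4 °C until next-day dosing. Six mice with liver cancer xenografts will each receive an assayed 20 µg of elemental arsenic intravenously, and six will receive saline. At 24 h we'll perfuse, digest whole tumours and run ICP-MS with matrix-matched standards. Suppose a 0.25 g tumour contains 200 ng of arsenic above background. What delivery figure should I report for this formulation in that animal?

The calculation needs tumour content and injected dose on the same basis. Both are expressed as elemental arsenic, so no conversion from arsenic trioxide is required. The saline group supplies the background, perfusion removes most blood-borne arsenic, and whole-tumour digestion avoids regional sampling error.

The particles could aggregate or leak overnight or in the circulation. Major change during one refrigerated night is not especially likely, and it would distort the calculation only if the arsenic injected differed from the stated amount. Here that dose is assayed. Any breakdown in blood is part of the formulation's real performance and is properly reflected in the result. ICP-MS also cannot distinguish encapsulated from released arsenic, but that would matter only for a claim about intact particles.

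The dose is 20 µg, or 20,000 ng, so the tumour contains 200/20,000 × 100 = 1.0% of it. Dividing by 0.25 g gives the figure to report: 4.0% of the injected arsenic dose per gram of tumour at 24 h, equivalent to 1.0% in the whole tumour or 0.80 µg of arsenic per gram.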